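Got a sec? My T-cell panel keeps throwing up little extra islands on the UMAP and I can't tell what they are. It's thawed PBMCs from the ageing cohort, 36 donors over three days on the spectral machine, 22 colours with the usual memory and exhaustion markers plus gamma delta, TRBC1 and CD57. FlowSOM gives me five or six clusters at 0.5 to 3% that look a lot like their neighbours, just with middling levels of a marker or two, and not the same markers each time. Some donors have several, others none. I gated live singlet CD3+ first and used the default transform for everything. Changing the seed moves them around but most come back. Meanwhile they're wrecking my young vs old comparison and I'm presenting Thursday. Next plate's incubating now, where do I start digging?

Start with the transform, then the unmixing. A default cofactor that's too small for spectral data stretches the noise around zero into apparently separate populations, which FlowSOM will find whatever the seed. Unmixing errors also produce middling expression, and can look donor-specific when only some people have very bright CD57, for example.

While the plate incubates, overlay each odd cluster and its neighbour on ordinary plots of the markers that separate them. If the negatives split into two humps around zero, or the middling signal sits within the negative spread, raise that channel's arcsinh cofactor until the negatives form one peak. On an Aurora, around 6,000 is a reasonable start. Then plot those markers against your brightest ones. A diagonal or leaning population suggests unmixing, so check the reference controls, tandem breakdown and autofluorescence extraction, and unmix again. A symmetrical fan is spread, which an FMO will confirm. If you have spare cells, set up unstained cells and fresh single stains today.

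Next, colour the UMAP by day, donor and acquisition time. Islands from one day suggest a batch effect, so use that day's controls and check that young and old were balanced across days. Short bursts in time are flow disturbances you can gate out. Check viability and scatter too, since dying cells can slip through after thawing.

Recluster without TRBC1, because it splits otherwise identical subsets in two, and overlay it afterwards. A surviving alpha beta island from one or two donors that's cleanly over 85% or under 15% TRBC1 positive may well be a real clonal expansion, especially if it's CD8 and CD57 positive. Those are common with age and CMV, so keep them. Dim TRBC1 alone doesn't establish a clone, because it's a common artefact when staining without TRBC2, even in benign samples. If a dim island survives, label it indeterminate until you can stain TRBC1 and TRBC2 together or sequence its TCRs. Gate gamma delta cells separately, as they're normally TRBC1 negative.

If it's still messy by Wednesday, present manually gated subsets with one point per donor and run day accounted for, and show the UMAP as exploratory.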